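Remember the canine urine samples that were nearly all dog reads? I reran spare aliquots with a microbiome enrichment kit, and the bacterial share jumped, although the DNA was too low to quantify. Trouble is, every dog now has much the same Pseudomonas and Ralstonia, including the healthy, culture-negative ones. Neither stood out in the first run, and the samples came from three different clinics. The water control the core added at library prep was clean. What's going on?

This is almost certainly reagent contamination, probably from the enrichment kit. Both genera are classic contaminants that take over when little DNA remains. The core's water only tested library prep onward.

- Run sterile saline through the whole workflow with the same lots, plus extraction-only blanks, and sequence them to locate the source. Replace whichever reagents are implicated.
- Compare samples and blanks by 16S qPCR. Healthy urine may be indistinguishable from background.
- Next time, pellet more urine, ideally 10 mL or more, and enrich it fresh if you can. Frozen aliquots can still work, but damaged bacteria may lose DNA, so compare a few with and without depletion. Include a culture-positive sample and screen with decontam.

Meanwhile, trust the first run's nonhost reads more, and fall back on 16S sequencing without enrichment.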